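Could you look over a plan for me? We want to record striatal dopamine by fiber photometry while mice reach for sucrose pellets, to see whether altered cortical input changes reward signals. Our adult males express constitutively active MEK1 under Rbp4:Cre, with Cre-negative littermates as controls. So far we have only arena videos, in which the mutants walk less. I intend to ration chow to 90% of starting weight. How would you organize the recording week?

Behavior in these mice can reflect more than cortex, because Rbp4:Cre also recombines in liver. Active MEK1 enlarges that organ, and even mild rationing can sicken or kill the mutants, so drop the weight target.

Each recording day, remove chow from both genotypes for 2 hours, record one 5-minute reaching session, and restore free feeding. Extend toward 4 hours only if healthy mice reach too little. Inspect body condition daily, stopping fasts and calling your veterinarian if illness appears. The reduced walking could be systemic, so do not count it as evidence of altered cortical input.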